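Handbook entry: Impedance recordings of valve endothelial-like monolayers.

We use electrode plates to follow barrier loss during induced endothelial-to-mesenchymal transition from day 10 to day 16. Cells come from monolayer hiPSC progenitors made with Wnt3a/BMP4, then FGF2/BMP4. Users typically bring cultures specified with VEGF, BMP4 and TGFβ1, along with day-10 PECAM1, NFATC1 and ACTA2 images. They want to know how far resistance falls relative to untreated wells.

1. Ask for evidence of stability through day 16, and rederive if there is none. Three-factor cultures with little initial ACTA2 can still slide toward mesenchyme, and normalising to a deteriorating reference hides barrier loss.
2. Seed day-4 progenitors at 100,000 cells/cm² on Matrigel in E6 containing 100 ng/mL VEGF-165, with 10 µM Y27632 for one day to aid survival.
3. Renew E6 and VEGF on alternate days until day 10, without BMP4, TGFβ1 or FGF2. VEGF suffices for these progenitors, and BMP4 and TGFβ1 are the likely destabilisers.
4. Record reference wells in 100 ng/mL VEGF, because lower doses are unproven. Give test wells E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.
5. Examine sister wells at day 10 and both arms at day 16, since resistance cannot establish identity. Accept references that remain cobblestoned, keep PECAM1 and nuclear NFATC1, and show little increase in COL1A1, POSTN, CDH2 or TWIST1.
6. Stain an untreated time course for each new line. Support for this recipe is limited, and experience elsewhere is mixed, including on when drift starts.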